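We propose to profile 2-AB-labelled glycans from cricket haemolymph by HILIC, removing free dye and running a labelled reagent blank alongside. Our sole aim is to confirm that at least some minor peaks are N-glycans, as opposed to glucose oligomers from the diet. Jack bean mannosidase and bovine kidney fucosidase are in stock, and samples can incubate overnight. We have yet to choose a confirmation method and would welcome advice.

Dye artefacts are the obvious objection, but the blank will identify those.

The usual method, a combined overnight digest, does rely on a tissue extract that may do more than its name says. Kidney fucosidase can contain traces of β-N-acetylglucosaminidase, probably enough to uncap GlcNAc-terminated glycans and expose them to mannosidase. That misleads anyone who reads a lost peak as evidence of fucose, a claim that requires a separate glucosaminidase digest and a mass check.

You, however, ask only whether N-glycans are present. Either route ends at the same single-mannose core, and neither can make that core from a glucose oligomer. Use the ordinary method. Incubate one aliquot overnight with both enzymes, run it beside undigested material, and look for minor peaks disappearing as the core accumulates near 2.6 glucose units.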